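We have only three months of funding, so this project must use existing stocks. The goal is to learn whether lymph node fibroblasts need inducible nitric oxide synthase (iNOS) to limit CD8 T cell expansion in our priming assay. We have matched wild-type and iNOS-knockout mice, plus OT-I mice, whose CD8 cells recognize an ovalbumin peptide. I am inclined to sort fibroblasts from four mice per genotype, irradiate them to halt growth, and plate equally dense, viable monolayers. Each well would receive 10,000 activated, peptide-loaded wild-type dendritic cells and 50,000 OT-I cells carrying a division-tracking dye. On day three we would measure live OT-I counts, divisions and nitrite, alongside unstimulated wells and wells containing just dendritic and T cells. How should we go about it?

The dendritic cells are wild type, so even wells with knockout fibroblasts will contain a possible source of nitric oxide. Could that hide the difference? Activated T cells release interferon gamma, which can induce iNOS in both cell types. But the same 10,000 dendritic cells go into every well, and they scarcely divide. To mask the fibroblasts, they would have to suppress expansion almost completely by themselves. The wells containing only dendritic and T cells would reveal that through high nitrite and poor division, so the design already covers it.

What about stray cells from the sort? A few macrophages or lymphatic endothelial cells would share the donor's genotype, and their nitric oxide could be credited to fibroblasts. That would worry me if they could overgrow the culture, but irradiation keeps a small minority small. Nitric oxide is also short-lived and acts according to local dose, so scattered contaminants are unlikely to rival a monolayer lying beneath every T cell.

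Does irradiation itself distort the comparison? Arrested fibroblasts can still respond to cytokines and make protein, and both genotypes get the same treatment. If a tenth escaped arrest and doubled once, cell numbers would rise by only ten percent, probably in both arms. With equally dense, viable monolayers at the start, I see little room for a spurious genotype effect.

Could improved survival be confused with greater expansion? Fibroblasts supply survival factors, so counts alone would be ambiguous. Here the dye reports division separately, and unstimulated wells give the undivided baseline. OT-I cells divide several times by day three, so losing even one or two rounds should show in both readouts. Four mice per genotype is reasonable for an effect that large, and the fibroblast-free wells will show whether the knockout relieves suppression fully or partly.

I am fairly confident that this design will answer the question with the stocks and time available. Go ahead as planned.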